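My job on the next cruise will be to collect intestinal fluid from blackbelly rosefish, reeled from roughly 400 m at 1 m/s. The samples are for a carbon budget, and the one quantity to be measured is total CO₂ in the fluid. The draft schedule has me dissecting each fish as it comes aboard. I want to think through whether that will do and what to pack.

Freshly landed rosefish differ sharply from lab-recovered ones in some gut measurements, but not in all. Their anterior fluid has upwards of three times the Na⁺ and around 50% more osmolality, along with extra Cl⁻ and less Mg²⁺. Seawater getting in on the way up is the best guess at why, though it hasn't been demonstrated. If I wanted resting salt concentrations, I'd need weeks of holding at 6°C and a tracer test of capture effects.

But my only measurement is total CO₂, and that doesn't differ detectably between deck fish and recovered fish. This is true of the very species, depth and reeling speed I'll be working with, so I'm not stretching it to a new case. Chilled tanks and daily water changes would add a lot of labour with no expected change in my answer.

That leaves ordinary careful sampling.

1. I'll log depth, ascent time and time of landing for every fish, so each sample has a clear history.
2. I'll euthanise the fish promptly under our approved procedure, expose the intestine and clamp both ends so that nothing drains away.
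3. I'll draw off the fluid with as little air contact as possible, using the same region each time.
4. I'll spin out the solids in a closed tube, because carbonate particles would release CO₂ in an acid-based assay and inflate the fluid reading.
5. I'll keep the fluid cold in small, full, tightly capped vials and run it promptly against bicarbonate standards.
6. I'll report the mean and spread across fish as intestinal fluid total CO₂, stating how the fish were caught.

So I need dissection tools, clamps, syringes, vials, a small centrifuge and the analyser with its standards. The schedule is sound, and I'll sample on deck as drafted.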